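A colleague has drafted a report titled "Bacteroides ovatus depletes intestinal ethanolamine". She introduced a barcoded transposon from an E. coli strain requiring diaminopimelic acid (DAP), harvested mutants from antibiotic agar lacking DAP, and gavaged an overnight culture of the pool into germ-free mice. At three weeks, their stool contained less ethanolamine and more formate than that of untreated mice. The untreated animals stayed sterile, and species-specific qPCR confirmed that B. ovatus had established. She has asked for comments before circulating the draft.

The title assumes that B. ovatus was alone, and nothing measured establishes that. The primers see one species, and the sterile controls never received the pool. The mating donor usually resists the transposon's antibiotic and can come through plates without DAP into the animals. The frequency, mechanism and metabolic consequences of this are poorly established, but E. coli consumes ethanolamine and produces formate, so it could explain both findings.

The essential revision is to examine the existing stool extracts by shotgun profiling, with E. coli qPCR as the minimum alternative. She should include blanks, untreated mice and a sample spiked with donor. Any signal needs confirmation by culture and markers unique to the donor strain. Each organism's load is its share of bacterial reads, corrected for genome size, times the flow cytometry count of cells per gram.

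She should also spread the saved overnight culture on agar with and without DAP and incubate it in air to suppress B. ovatus. DAP-dependent growth points to surviving donor, and DAP-independent growth to an escapee or some other contaminant. Empty plates give a 95% upper limit on the culturable donor fraction of roughly three divided by the number of library cells plated. They do not excuse her from testing the mice, where rare cells could have multiplied.

If the donor appears, she should compare both metabolites with its abundance, remembering that absent correlation does not acquit it. A repeat with pure wild-type B. ovatus would be more persuasive. To reuse the library, she needs a second, independent counterselection that spares B. ovatus, followed by fresh checks of purity and insertion diversity.

The draft may claim monocolonisation, with a detection limit, if only B. ovatus is found. Otherwise it should give both loads and describe a mixed exposure. Without testing, it must refer to animals given the library and acknowledge possible donor carryover.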